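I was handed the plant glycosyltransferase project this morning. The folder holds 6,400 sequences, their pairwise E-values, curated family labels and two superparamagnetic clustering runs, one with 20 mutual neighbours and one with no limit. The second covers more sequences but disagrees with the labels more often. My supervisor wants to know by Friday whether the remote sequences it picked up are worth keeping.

My first thought is to trim the remote sequences, but that assumes everything else stayed put. Lifting the neighbour limit, K, also gave established families new edges, which may have blurred their boundaries. I could discard mostly correct additions and keep most of the damage.

So I need three lists: sequences clustered both times, only in the second run, and only in the first. The rise in errors equals the change on the first list, plus errors on the second, minus former errors on the third. I suspect the first list dominates, although that pattern is too thinly documented for me to skip counting.

If it does, I'll rebuild from K=2. I'll freeze each cluster that melts without splitting into subclusters of three or more, and replace it with the member having the smallest summed distance to the rest. Those representatives and the unassigned sequences go forward to K=6, then likewise to 20, 64 and all neighbours. Representatives keep their earliest assignments. Since freezing preserves mistakes too, I'll check every stage against the labels.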